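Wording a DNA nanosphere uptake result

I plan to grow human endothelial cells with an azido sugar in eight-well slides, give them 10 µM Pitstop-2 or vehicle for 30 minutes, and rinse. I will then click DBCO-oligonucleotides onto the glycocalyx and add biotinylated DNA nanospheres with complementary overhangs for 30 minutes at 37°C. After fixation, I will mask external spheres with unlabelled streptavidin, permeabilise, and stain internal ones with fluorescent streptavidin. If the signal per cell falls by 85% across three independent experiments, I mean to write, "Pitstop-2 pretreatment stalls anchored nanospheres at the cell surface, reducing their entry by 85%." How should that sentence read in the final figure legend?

The measured quantity is fluorescence from biotin that escaped masking and became accessible after permeabilisation. It depends on the number of spheres anchored, the fraction of those that entered, and the efficiency of staining. The proposed sentence assigns the whole decrease to the second factor, which assumes that treated cells anchored as many spheres as controls.

Suppose instead that they anchored far fewer. Pitstop-2 is applied before both the click reaction and hybridisation, and its effects extend beyond clathrin, so it could alter the presentation of labelled glycans or the spread area of the cell. Cells that captured 15% as many spheres and internalised them normally would give exactly the same result. Against this, the azides were incorporated beforehand, and thirty minutes is short for losing most of a glycocalyx. Reduced entry is therefore the likelier explanation, but unlabelled streptavidin makes a crowded surface and a bare one equally dark. The supposedly stalled population is never observed.

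The other concerns matter less. Recovery from the inhibitor after rinsing would tend to shrink the effect, and the word "pretreatment" already describes the timing. Incomplete masking would add surface signal to cells with blocked uptake, again understating the decrease. Endogenous biotin would contribute a similar background to both groups. None readily creates an 85% fall. Three independent experiments support its reproducibility, although any anchoring difference would reproduce along with it.

The legend should read, "Pitstop-2 pretreatment reduced the intracellular nanosphere signal per cell by 85% relative to vehicle (three independent experiments; surface-bound spheres were masked and not quantified)." This wording is secure if the result is as described. Stalling at the surface is plausible but unproven, because reduced anchoring remains a risk that this assay cannot exclude.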